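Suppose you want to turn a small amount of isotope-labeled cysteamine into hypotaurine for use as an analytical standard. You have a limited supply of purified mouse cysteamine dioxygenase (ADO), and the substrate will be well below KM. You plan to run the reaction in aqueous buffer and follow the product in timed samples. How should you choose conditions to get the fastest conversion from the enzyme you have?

Start with what sets the slope of a product time course:

v = kcat[E][S]/(KM + [S]).

Well below KM, this reduces to v = (kcat/KM)[E][S]. As long as the enzyme stays active and oxygen is replenished, the time needed to convert a fraction f of the substrate is

t = −ln(1 − f)/((kcat/KM)[E]).

With [E] fixed by your supply, shortening the reaction means raising kcat/KM. That constant describes the enzyme in a particular solvent. For mouse ADO with cysteamine, it barely changes in 5% glycerol, roughly doubles in 25%, and rises about fivefold in 40% and sevenfold in 55%, although the solution grows thicker. At saturation, where v = kcat[E], the gain in 55% glycerol is about 2.5-fold.

Your dilute substrate earns the larger factor, so plain buffer would need about seven times as long, or seven times as much enzyme. The procedure follows from this.

1. Prepare the reaction in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C, with 55% (v/v) glycerol. Go higher only after testing. Sucrose, PEG-200 and bovine serum albumin inhibit, so none can stand in.

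2. Count the glycerol in the enzyme stock. A 1 mL reaction needs 550 µL in total. If 40 µL of stock contains 25% glycerol, it supplies 10 µL, leaving 540 µL to add.

3. Confirm the gain with unlabeled cysteamine. Measure initial hypotaurine formation in triplicate at 0%, your usual percentage and 55%, for example by capillary electrophoresis with mass spectrometry.

4. Since the signal also reflects background product and detector response, subtract enzyme-free blanks and calibrate with standards at each glycerol level.

5. Record the final percentage and match it whenever you compare batches. A different enzyme or substrate needs its own measurement before any gain enters the equation.

For this labeled cysteamine, run the conversion in 55% glycerol.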